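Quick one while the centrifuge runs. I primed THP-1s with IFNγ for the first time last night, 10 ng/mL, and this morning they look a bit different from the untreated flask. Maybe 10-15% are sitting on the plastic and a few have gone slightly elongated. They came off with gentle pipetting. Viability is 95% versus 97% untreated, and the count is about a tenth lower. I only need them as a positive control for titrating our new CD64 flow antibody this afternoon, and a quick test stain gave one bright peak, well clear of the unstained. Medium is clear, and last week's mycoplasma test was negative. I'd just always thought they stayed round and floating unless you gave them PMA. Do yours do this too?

Yes, that's normal for THP-1s after IFNγ. It activates them and increases adhesion molecules such as ICAM-1, so a minority often stick loosely and stretch out overnight. PMA has a much stronger effect, with most cells attaching firmly. The slightly lower count fits too, since IFNγ slows their growth, and your viability and stain look fine.

Go ahead this afternoon, and pipette the attached cells back in with the rest. Untreated THP-1s already express some CD64, so if you want a true negative for the titration, use lymphocytes or Jurkats.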